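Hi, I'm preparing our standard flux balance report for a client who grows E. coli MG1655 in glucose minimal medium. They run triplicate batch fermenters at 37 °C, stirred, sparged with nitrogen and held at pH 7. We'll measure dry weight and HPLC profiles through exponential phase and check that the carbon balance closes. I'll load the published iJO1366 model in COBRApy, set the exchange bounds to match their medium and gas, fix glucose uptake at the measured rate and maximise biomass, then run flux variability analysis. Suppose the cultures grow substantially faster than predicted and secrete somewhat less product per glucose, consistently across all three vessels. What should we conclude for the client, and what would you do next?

With glucose uptake fixed, your prediction is the most growth the model allows, so cells that beat it point to a wrong measurement, boundary condition or parameter. Flux variability analysis can't close that gap, since it works within the same constraints. Agreement across three vessels makes chance unlikely but leaves shared errors intact.

Underestimated glucose uptake would depress the prediction, but it would also inflate apparent product per glucose, the opposite of what you see. Ethanol stripping could lower recovered product but wouldn't speed growth. A closed carbon balance would also argue against a large unlisted carbon source.

Oxygen entry fits both observations and wouldn't disturb the carbon balance. However, traces in good cylinder nitrogen are far too small, and a steady leak would matter less per cell as biomass rose. It should also shift products from ethanol towards acetate, so your existing profiles can test it.

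That leaves something the workflow takes on trust, namely that the model's ATP costs apply to these cultures. The defaults, about 54 mmol per gram for growth and 3.15 mmol per gram per hour for maintenance, are fitted values that depend on aerobic growth and an assumed respiratory efficiency. Changing the exchange bounds leaves them untouched. Fermenting cells make ATP largely by secreting products, so an overstated cost risks exactly this pattern of too little predicted biomass and too much product. I think this is the likeliest explanation, though laboratories differ on whether anaerobic ATP costs are really lower, and the discrepancy alone doesn't prove it.

Tell the client that the default model probably overstates their cultures' energy demand, and that the result is no evidence of an unusual strain. First confirm that yield stays steady as density rises and that the ethanol-to-acetate ratio is near the anaerobic prediction, checking the gas lines if not. Then refit the growth-associated ATP cost to measured growth, see whether the unfitted product yields fall into line, and report both versions, labelling the second as calibrated.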